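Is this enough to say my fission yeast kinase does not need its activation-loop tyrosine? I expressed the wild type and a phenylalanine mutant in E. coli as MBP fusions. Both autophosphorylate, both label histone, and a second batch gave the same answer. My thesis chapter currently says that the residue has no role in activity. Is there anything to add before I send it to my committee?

So far you have shown that the mutant is active as an MBP fusion. The same conservative mutant can lose nearly all activity on GST while wild type remains active on both. MBP might conceal a defect, or GST might exaggerate one. Another MBP batch cannot reveal this, so a second tag matters more than further repeats or substitutions.

1. Purify wild type, mutant and a kinase-dead control as both MBP and GST fusions, side by side. Make independent preparations.
2. Cleave part of each preparation and remove the tag. This is a sensible precaution, although folding or phosphorylation differences acquired during expression can persist.
3. Assay autophosphorylation and histone phosphorylation together, using equal molar kinase concentrations and staying in the linear range.
4. For each format, calculate relative activity as (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate). Judge gaps between formats against your batch-to-batch variation.
5. Write "tolerated" if activity is retained everywhere. "Required in vitro" would need values near zero everywhere. For mixed results, write "construct-dependent" and investigate aggregation, stability and activation-loop phosphorylation.
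6. Express the mutant from its native promoter in a deletion strain, next to a wild-type rescue, and confirm similar protein levels. An active fusion does not guarantee rescue. Equally, failure to rescue could reflect lost regulation with catalysis intact.

Do not count on aspartate or glutamate mutants to break a tie, because they can kill activity even where phenylalanine is accepted. Any claim that the tyrosine is phosphorylated needs direct detection.

The evidence for this tag effect is narrow, and it does not tell us how common it is or which fusion better resembles the native enzyme. The comparison is how you find out whether your kinase is affected. If the chapter must go now, name MBP in the conclusion and mark it provisional.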